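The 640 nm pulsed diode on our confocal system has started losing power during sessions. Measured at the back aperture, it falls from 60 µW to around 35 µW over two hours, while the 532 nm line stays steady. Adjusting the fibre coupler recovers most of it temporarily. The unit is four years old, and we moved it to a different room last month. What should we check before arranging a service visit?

This is most likely thermal drift in the fibre coupling, since realignment wouldn't restore power lost by a failing diode. To confirm, log power before the coupler, after the fibre and at the back aperture for two hours from a cold start, along with room temperature. Keep the repetition rate fixed and leave the adjusters alone.

If power before the coupler holds steady, look first at the new room. Check for air conditioning draughts, warm exhaust from electronics and poor ventilation around the head. Shield the optics, warm up for an hour and align only then. If the warm alignment is poor next morning but recovers by itself, the cause is thermal.

Next, check for anything loosened in the move, including the head mounting, mirror locks and fibre connector. Relieve any strain on the fibre and, with the laser off, inspect and clean its tip. If the fibre output is steady but back-aperture power falls, suspect polarisation drift and check the launch axis, assuming the fibre is polarisation maintaining.

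Book service if the head's own output falls despite good cooling, or if the beam keeps wandering with secure mounts and a stable temperature, and send them your log. Meanwhile, record red power for each measurement, since this drop will shift stoichiometry and the related corrections in PIE or ALEX data.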